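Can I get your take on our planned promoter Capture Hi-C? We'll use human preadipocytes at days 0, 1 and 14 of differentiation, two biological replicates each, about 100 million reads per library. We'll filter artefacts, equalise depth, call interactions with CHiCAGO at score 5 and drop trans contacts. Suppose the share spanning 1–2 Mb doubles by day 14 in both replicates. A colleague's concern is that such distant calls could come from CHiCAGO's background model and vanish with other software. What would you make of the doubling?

Let's sit on a promoter and follow it through. At day 0 we are in a preadipocyte, at day 1 we are responding to the induction cocktail, and by day 14 we have spent days in a non-dividing cell that is filling with lipid. There has been ample time for our chromatin neighbourhood to reorganise. Formaldehyde then fixes our contacts within minutes, and an ordinary harvest is unlikely to undo megabase-scale folding, so we are captured in the state of interest.

Next come lysis, digestion and ligation. If nuclei from fatty cells break more readily, we could be joined to strangers, which matters most at long distances where true counts are low. But random partners are scattered across the genome, and very few fall 1–2 Mb away, let alone repeatedly on one fragment. Enough noise to double the significant calls there should show up as a clearly raised trans fraction, which we can read before dropping those contacts.

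Finally, we become read pairs and meet CHiCAGO. Your colleague is right that distant calls rest on small counts and that another program would give a different list. However, CHiCAGO fits the distance-dependent background for each dataset and demands stronger evidence of distant pairs. A general tendency to overcall them would affect all three days. To manufacture the doubling, the error would have to be specific to day 14 in both replicates, despite equal depth and identical settings, and nothing here points to that.

We would read the doubling as a real shift towards longer-range promoter interactions with differentiation, and expect its direction to survive a change of software, even if its size moves. Because it is a share, we should report call counts and raw read-pair distances alongside it, to show how much reflects distant contacts gained and how much reflects nearby ones lost.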